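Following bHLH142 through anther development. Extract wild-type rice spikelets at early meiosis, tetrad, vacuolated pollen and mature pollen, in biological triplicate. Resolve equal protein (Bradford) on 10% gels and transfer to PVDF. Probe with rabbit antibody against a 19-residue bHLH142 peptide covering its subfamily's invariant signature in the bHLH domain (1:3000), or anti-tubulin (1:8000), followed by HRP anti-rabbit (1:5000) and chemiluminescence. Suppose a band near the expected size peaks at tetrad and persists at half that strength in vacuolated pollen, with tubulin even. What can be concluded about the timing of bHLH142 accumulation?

Most steps add little ambiguity. PVDF binds proteins generally, and the secondary antibody and substrate report whatever the primary has bound. Bradford and tubulin support equal loading, although whole-spikelet extraction dilutes anthers with hull tissue, so changing tissue proportions could contribute to a twofold difference.

The primary antibody matters more. Its peptide covers a signature that is invariant across the subfamily, so relatives carry the same epitope, and denaturation exposes it in all of them. Cross-reaction is therefore expected. Rice anthers express related bHLH proteins, including EAT1/bHLH141, at overlapping and later stages. A 10% gel may separate some, but a band near the expected size does not establish identity. A comigrating relative at half the peak signal could explain all the apparent persistence. Peptide competition would not help, since it would block binding to relatives too.

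The blot shows only that protein bearing this subfamily epitope peaks at tetrad and remains detectable in vacuolated pollen. Neither feature can yet be assigned to bHLH142. That requires an antibody against a unique region, validated against a null mutant and recombinant relatives, or a functional tagged line under the native promoter, preferably using dissected anthers. Band loss in a mutant alone is insufficient, because downstream relatives may also disappear.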